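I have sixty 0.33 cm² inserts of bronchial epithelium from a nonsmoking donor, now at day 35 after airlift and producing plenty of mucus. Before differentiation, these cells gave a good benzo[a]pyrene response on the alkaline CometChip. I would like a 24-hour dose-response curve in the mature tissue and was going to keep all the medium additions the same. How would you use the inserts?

Spend twenty on finding a gentler repair block. If your additions are the usual 1 mM hydroxyurea and 10 µM AraC, expect them to raise damage in mature vehicle-treated tissue, even though your monolayers coped. Dropping them altogether can hide benzo[a]pyrene. Your likeliest choice is **0.25 mM with 2.5 µM**, although experience across donors is limited.

Set up four inserts each at 0, 0.125, 0.25, 0.5 and 1 mM basal hydroxyurea, with 0, 1.25, 2.5, 5 and 10 µM AraC respectively. Clear the mucus. Give two per level 25 µL of 30 µM benzo[a]pyrene apically, which delivers 0.57 µg/cm², and give two the vehicle, buffered saline with 0.5% DMSO. After 24 hours, look for a well-tolerated level with a distinct response and roughly 20% control tail DNA.

Use the remainder for vehicle and 0.04–1.14 µg/cm², both with and without that block, making comparisons within each arm. Doses below about 0.57 may show nothing. Verify CYP1A1 induction, and watch resistance and apical lactate dehydrogenase, especially at the top dose.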